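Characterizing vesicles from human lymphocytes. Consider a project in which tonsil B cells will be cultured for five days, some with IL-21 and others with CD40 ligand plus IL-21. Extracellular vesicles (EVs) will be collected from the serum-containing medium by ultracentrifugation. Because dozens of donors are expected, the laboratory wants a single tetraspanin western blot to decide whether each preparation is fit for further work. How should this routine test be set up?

Begin by comparing CD9, CD81 and CD63 under each stimulus. Picking whichever antibody is in the freezer assumes that the three are interchangeable, and that assumption can cause a preparation to be rejected for lacking a marker that its culture condition does not reliably show.

The effect is known in seven-day splenic B-cell cultures from Cγ1-Cre CD63-emGFP reporter mice. There, EV blots reliably detect only CD9 after IL-4 alone, whereas all three markers are strong after lipopolysaccharide plus IL-4. The reporter probably accounts for part of the CD63 difference. Human cells with other stimuli need not follow this pattern, so it identifies a risk to check without telling you which marker to choose.

Run one pilot as follows:

1. Set up both stimulation conditions with exosome-depleted serum. Incubate complete medium without cells alongside them for the same five days.
2. Clear all the media and pellet them identically, for example at 118,000 × g for 70 minutes at 4 °C. Use the procedure intended for the main project.
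3. Load 10 µg of EV protein per lane under non-reducing conditions. Beside each sample, load a blank pelleted from the same volume of medium that supplied that lane. Include material known to contain the human proteins as a positive control.
4. Probe for all three tetraspanins with antibodies that recognize the human forms.
5. Judge each condition separately. A band clearly above the blank supports using that marker, although it does not exclude cell debris. A band matched by the blank cannot qualify the preparation. If a marker is missing from the positive control too, check the antibody.

For routine work, adopt a marker that clearly exceeds the blank under both stimuli. If none does, assign each condition a marker that passed in its own lane, and keep the medium blank on the gel.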